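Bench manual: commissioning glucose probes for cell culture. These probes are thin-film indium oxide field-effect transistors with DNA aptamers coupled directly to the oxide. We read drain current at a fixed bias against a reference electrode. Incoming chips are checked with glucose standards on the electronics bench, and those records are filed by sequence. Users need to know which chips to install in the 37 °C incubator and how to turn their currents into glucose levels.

Glucose has no charge, and these chips are checked about fifteen degrees below where they work. The current responds because binding moves the charged DNA relative to the oxide. Warming can refold the unbound aptamer so that binding moves it the other way, or hardly at all. Zeroing in the incubator cannot rescue a bench curve in either case.

1. Test every sequence, including bench failures, at 18, 21, 25, 30, 35 and 37 °C. Above all, include glucose-free culture medium at 37 °C, because that run decides what gets installed.
2. Wait for a stable current at each setting, then add increasing glucose concentrations, allowing about 15 minutes each. Otherwise, thermal drift can pass for a response.
3. Run triplicates and a nonbinding strand to reveal scatter and nonspecific effects. Compare amplitudes on one chip, as gain varies between chips.
4. Record the current change S with its sign, since absolute values hide reversals. Fit S = Smax·c/(K + c) at each temperature, where c is concentration and Smax is the signed plateau. Fit K too, because this apparent dissociation constant can exceed the solution value.
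5. Accept reproducible, dose-dependent responses in either direction. Retire a sequence for silence only if it is flat at every usable temperature.
6. Install chips whose silent window, if any, lies well away from 37 °C. Below saturation, calculate c = K·S/(Smax − S) from incubator-condition parameters alone.
7. Investigate silence by titration calorimetry at several temperatures, since a flat trace does not disprove binding. A nearly constant binding enthalpy suggests little shape change. Nonfaradaic impedance offers another check, as compaction should raise the layer's capacitance.

Reversal is known from cortisol aptamers on hydrogel organic transistors. Do not borrow their directions or windows for oxide chips, and do not convert signal amplitude into layer thickness.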